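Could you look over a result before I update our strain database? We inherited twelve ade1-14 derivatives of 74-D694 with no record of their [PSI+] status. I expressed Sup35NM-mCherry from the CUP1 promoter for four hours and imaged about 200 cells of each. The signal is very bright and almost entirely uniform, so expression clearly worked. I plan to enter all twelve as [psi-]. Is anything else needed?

The mCherry tag is what stops me from approving those entries. Strains that carry [PSI+] usually appear uniform with this fusion too. The likely, though unproven, explanation is that it gets cut into fluorescent pieces that stay soluble, so a bright cell may contain little intact reporter.

1. Enter all twelve as undetermined, and retransform them with Sup35NM-GFP. If you need red, choose Sup35NM-TagRFP-T.
2. Put that same plasmid into a verified [PSI+] strain and a [psi-][pin-] strain. Induce everything together with 50 µM copper sulfate, for just long enough to see distinct foci in the positive. Should it remain uniform, you cannot call any strain negative.
3. Count the proportion of cells with foci and compare it with both references. Tally rings and rods apart, as they point to new aggregation in [psi-][PIN+] cells.
4. Use your ade1-14 marker for confirmation. Suppression that disappears after three passages on 4 mM guanidine hydrochloride supports [PSI+].

Enter [psi-] when a strain resembles the negative reference in a valid run and shows no curable suppression.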